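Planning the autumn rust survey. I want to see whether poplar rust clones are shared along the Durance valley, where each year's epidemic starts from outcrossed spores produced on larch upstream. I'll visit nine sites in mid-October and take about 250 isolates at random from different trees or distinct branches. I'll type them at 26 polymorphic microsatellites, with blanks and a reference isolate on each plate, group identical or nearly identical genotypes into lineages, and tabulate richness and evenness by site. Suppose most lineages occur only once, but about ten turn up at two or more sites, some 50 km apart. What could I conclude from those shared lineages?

The obvious reading is that each shared lineage is one clone, founded by a single sexually produced spore from larch and then multiplied and dispersed as urediniospores on poplar.

This would fail if separate sexual offspring often matched by chance. About 250 isolates give roughly 31,000 pairwise comparisons, so the probability of a match needs to be far below one in 31,000. Even if two individuals matched at each locus half the time, a pessimistic figure for microsatellites, 26 independent loci would give about one in 67 million. That means roughly 0.0005 chance matches in the whole survey. Allowing a mismatch or two raises this, but with ordinary microsatellite diversity it remains negligible, and even full siblings should differ at many loci. The predominance of unique genotypes also fits markers that separate individuals well. Chance cannot plausibly account for ten shared lineages.

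The clonal reading therefore holds. I could conclude that the same clones occur at several sites and that asexual spread within the season links sites as much as 50 km apart, whether through one flight or successive infection cycles. The many singletons indicate a diverse, sexually founded epidemic, within which about ten lineages have multiplied and travelled enough to be sampled in more than one place.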